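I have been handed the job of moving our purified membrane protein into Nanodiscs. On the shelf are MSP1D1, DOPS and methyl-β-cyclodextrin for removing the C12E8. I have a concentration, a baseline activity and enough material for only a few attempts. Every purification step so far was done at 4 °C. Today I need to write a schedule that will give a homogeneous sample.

My instinct is to stay cold, since DOPS would still be fluid. But fluidity is not enough with cyclodextrin, which probably takes detergent away faster than cold lipids can rearrange. I would expect fewer, more uneven discs, and I cannot rely on waiting longer. So I will prewarm for 5 minutes at 30 °C, mix in one cyclodextrin per detergent molecule, allow 10–15 minutes there, and chill afterwards. The cold penalty is only established for empty discs, so I will check peak shape and retained activity on an aliquot first.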